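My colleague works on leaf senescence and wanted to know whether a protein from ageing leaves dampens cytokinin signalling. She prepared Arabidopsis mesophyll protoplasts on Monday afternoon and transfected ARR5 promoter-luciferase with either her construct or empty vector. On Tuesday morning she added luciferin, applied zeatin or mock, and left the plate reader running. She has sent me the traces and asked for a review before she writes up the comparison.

Repeat the experiment with readings starting on the day of transfection, and add the B-type regulator ARR2. In suspension-culture protoplasts, waiting until morning raises basal luciferase enough to conceal most induction. Even with an early start, cytokinin may add less than a tenth to the integrated light from the reporter alone. Her design could therefore make a real inhibitor look inactive.

She should transfect about 200,000 cells with 3 µg reporter, 1 µg ARR2 plasmid and 1–2 µg of her construct or empty vector, in four to six replicates. At six hours, she should split each sample, add 200 µM D-luciferin and begin recording. Mock or 1 µM trans-zeatin follows an hour later, with ten more hours of readings. Subtracting the mock area from the zeatin area gives S, and inhibition is 1 − S(ARR2 plus construct)/S(ARR2). ARR22 provides an inhibited control.

These conditions come from one dark-grown culture and may differ for leaves. She should first compare six-hour, eight-hour and overnight starts at several ARR2 doses, keeping whichever gives the best S relative to scatter.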